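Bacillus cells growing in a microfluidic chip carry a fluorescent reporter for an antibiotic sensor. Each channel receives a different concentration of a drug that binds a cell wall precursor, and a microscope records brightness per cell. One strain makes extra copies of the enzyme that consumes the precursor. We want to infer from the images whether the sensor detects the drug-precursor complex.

At low occupancy, dose D and target T give complex C ≈ DT/Kd, where Kd is the dissociation constant. Write brightness above background as A·f(C). Enzyme overproduction can halve the gain A even in normally dividing cells, so dimness is ambiguous. Half-maximal response requires a fixed complex level C*, giving EC50 ≈ C*Kd/T, which excludes A.

Therefore, normalize each strain's full curve and compare EC50 values. Include an enzyme deletion, because raising T may work more cleanly. Accept only a shift that spares drugs reaching this sensor through other targets. Findings differ between labs, so test that specificity on your chip.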